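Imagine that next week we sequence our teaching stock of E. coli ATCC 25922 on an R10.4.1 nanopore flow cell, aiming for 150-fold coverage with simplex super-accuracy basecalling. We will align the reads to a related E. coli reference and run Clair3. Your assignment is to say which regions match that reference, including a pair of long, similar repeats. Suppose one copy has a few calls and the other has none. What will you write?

You will be tempted to write "identical" beside the second copy. But this strain has a long, variant-dense repeat pair in which Clair3 and most other callers miss dozens of real SNPs, even with reads as deep and accurate as ours. The missed sites show mixed bases, probably because reads end up on the wrong copy. Some neighbouring variants are called correctly, so a few good calls should give you no comfort.

Medaka recovers the missing variants in that pair. Run it, with the model that matches our basecaller.

Now, what would entitle you to write "identical"? Total coverage won't, since it doesn't tell you where the reads came from. Keep only primary alignments that run well out into unique flanking sequence, because the flank identifies the copy. Count their bases at every position. You need plenty of these reads along the entire copy, agreeing with the reference as uniformly as reads do in nearby single-copy DNA.

If you have that, write "identical". Otherwise, report the differences Medaka recovers, and write "unresolved" beside any copy that is still unsettled.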